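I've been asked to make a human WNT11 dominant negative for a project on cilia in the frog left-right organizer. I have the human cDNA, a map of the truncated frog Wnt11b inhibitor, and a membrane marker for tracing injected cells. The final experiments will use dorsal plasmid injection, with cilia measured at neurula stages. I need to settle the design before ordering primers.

The map tempts me to read the stop position straight across. But that would take a boundary that works in one protein and impose it on another. Sequence similarity tells me where the matching residue lies. It can't tell me how much of the resulting fragment an embryo will contain.

Here the match falls at human residue 283, and that product is known to be scarce and weak, probably because it is unstable. Plasmid delivery helps preserve the organizer, but gives later, lower expression. I could end up measuring normal cilia in barely inhibited tissue and calling them independent of Wnt11.

Nor can I adopt a rule that shorter is better. Losing another 12 residues helps human WNT11 and hurts frog Wnt11b, so the endpoint has to be chosen by experiment for each ortholog.

I'll order primers for stops after 271, 283 and two neighbouring positions, leaving no vector-encoded tail. First I'll inject equal mRNA doses into siblings, with full-length ligand and the frog inhibitor alongside. I'll blot the human forms for a shared epitope and normalise for loading. I want near full-length abundance and more embryos lacking pitx2c, since mainly bilateral expression would suggest an active ligand. I expect 271 to do well, but even it is weaker than the frog reagent as a plasmid. I'll therefore check the winning plasmid for reduced nodal1, and set embryo numbers from that pilot.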